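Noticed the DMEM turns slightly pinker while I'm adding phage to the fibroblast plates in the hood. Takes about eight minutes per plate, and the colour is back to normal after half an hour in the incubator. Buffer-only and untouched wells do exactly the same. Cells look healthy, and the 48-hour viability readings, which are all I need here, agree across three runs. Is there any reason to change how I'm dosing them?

No, you can keep dosing them as you are. DMEM is buffered by bicarbonate, so it loses carbon dioxide in room air, the pH rises a little and the phenol red turns pinker. Back in the incubator, the carbon dioxide redissolves and the colour returns.

The buffer-only and untouched wells show that the phage isn't causing the shift and that your controls get the same exposure. With healthy cells and consistent 48-hour viability across three runs, eight minutes in the hood is ordinary handling. When you have several plates to dose, just take them out one at a time so that each gets about the same time in air.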